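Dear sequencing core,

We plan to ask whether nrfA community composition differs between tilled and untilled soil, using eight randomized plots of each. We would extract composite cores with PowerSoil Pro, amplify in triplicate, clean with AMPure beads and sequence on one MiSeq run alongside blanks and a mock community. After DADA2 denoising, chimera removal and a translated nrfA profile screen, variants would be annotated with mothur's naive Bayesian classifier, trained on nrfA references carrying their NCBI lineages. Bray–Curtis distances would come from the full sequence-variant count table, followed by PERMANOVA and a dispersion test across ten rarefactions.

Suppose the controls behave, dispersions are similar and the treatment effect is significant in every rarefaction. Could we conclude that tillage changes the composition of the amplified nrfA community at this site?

Let's follow the data from soil to test statistic and see where a false difference could enter. Extraction and degenerate nrfA primers will favor some organisms over others, but both treatments pass through the same process, and the claim is expressly about the amplified community. Tillage could alter carryover of inhibitors, although PowerSoil Pro is designed to remove them, and inhibition mainly reduces yield. With clean blanks, a well-behaved mock and a single run, contamination and run effects are also unlikely explanations.

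The classifier deserves a closer look. Because nrfA has moved between lineages and reference coverage of soil organisms is patchy, NCBI lineages can give confident but misleading names. That would matter if we merged counts by genus, discarded unclassified reads or claimed that particular taxa had responded. Here, however, the distances come from the full variant table. We could scramble every name and obtain the same Bray–Curtis matrix. Off-target products could enter that matrix, but the translated profile screen addresses them independently of taxonomy.

Could the variants themselves mislead us? One genome may carry several nrfA copies, and closely related strains count as separate features. That limits what we can say about cell numbers or function, but a consistent shift in those sequences is still a shift in amplified composition.

Then we have the test. PERMANOVA can respond to unequal spread, yet the groups are balanced and their dispersions are similar. The ten rarefactions are not independent confirmations, but they show that the result does not hinge on one subsample of reads. Compositing leaves the plot as the experimental unit, and randomizing plots is what lets us attribute the difference to tillage.

None of these risks seems likely to undermine the question as posed, so we should go ahead as planned. Given those results, we can be fairly confident that tillage changes the composition of the amplified nrfA community at this site.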